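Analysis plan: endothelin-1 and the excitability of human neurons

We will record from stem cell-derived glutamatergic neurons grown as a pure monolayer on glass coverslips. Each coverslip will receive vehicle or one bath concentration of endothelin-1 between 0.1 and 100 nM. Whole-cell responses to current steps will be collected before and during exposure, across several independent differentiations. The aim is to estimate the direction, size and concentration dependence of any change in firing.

All concentrations will enter the analysis. In acute slices, nanomolar endothelin-1 constricts retained blood vessels and can disrupt recordings enough to mimic inhibition, which restricts such work to roughly 200 pM. Our neuronal monolayers contain no vessels, so that ceiling does not apply and a conventional concentration-response analysis is appropriate.

For each cell, we will calculate the change from baseline in firing frequency and threshold current, using 500 ms steps from 0 to 500 pA. Recordings will be excluded if series resistance changes by more than 15%, and exclusions will be reported by group. Each concentration will be compared with time-matched vehicle in a mixed model that accounts for differentiation batch.

If the response is monotonic and approaches a plateau, we will fit a four-parameter logistic curve and report the half-maximal concentration with its confidence interval. A near-maximal concentration, even if nanomolar, will then be used to test ETA and ETB blockers, with each blocker also applied alone. Tests will be two-sided because the direction of any effect is unknown.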